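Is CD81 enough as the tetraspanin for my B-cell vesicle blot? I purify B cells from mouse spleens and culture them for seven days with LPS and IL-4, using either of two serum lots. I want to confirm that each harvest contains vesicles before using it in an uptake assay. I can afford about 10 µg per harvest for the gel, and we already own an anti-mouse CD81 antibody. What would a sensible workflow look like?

Yes, use the antibody you have. CD81 is a poor choice when splenic B cells receive only IL-4, because those vesicles often give no convincing CD81 or CD63 band and have to be qualified with CD9. All your cultures contain LPS, and with LPS present the vesicle CD81 signal is strong. An ordinary CD81 blot will do the job.

1. Remove cells and debris with successive spins of 250 × g for 5 minutes, 2,000 × g for 15 minutes and 10,000 × g for 30 minutes, keeping the supernatant each time. Bring the vesicles down with 70 minutes at 118,000 × g.
2. Treat unused complete medium from each serum lot identically, so that you can see any background it contributes.
3. Do a trial blot with one harvest from each lot. The expected pattern comes from a small amount of qualitative work, and this confirms that it holds with your antibody and cells.
4. Prepare your 10 µg samples in SDS buffer without DTT or mercaptoethanol, as many tetraspanin antibodies need intact disulfide bonds. Include lanes for cell lysate and the medium blanks.
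5. Stain with Ponceau after transfer to verify loading, then divide the membrane at roughly 50 kDa.
6. Incubate the lower piece with anti-CD81 and look at around 20–26 kDa. Use the upper piece for calnexin, a debris marker running near 90 kDa.
7. Keep harvests whose CD81 clearly exceeds the matching blank and which lack detectable calnexin. That absence only counts if the lysate lane shows calnexin.

If a harvest has no CD81, run a known positive to rule out a detection problem. If the positive works and loading and transfer were good, reject the harvest, because under your conditions the band should be there. CD9 would also work, but you have no need to buy it for this experiment.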